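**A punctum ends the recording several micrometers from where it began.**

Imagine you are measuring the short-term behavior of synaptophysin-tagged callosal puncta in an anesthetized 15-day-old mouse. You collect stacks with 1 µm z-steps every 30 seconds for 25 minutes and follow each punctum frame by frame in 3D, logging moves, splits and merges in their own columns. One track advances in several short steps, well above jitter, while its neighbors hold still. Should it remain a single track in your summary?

Some puncta in developing callosal axons really do change position within minutes, often in intermittent bouts. This causes trouble when identity is assigned from position in stacks taken a day apart, where an unseen journey can become a loss plus a gain. Your stacks are 30 seconds apart and you have followed the journey itself, so the usual reading is correct: this is one moving punctum.

Summarize the recording in the normal way:

1. Count steps faster than 0.1 µm/s as movement. At your frame interval, that means more than 3 µm between stacks.
2. Give the fraction of puncta moving in the first five minutes, separately for those below and above about 2.5 µm in diameter.
3. For each mover, divide both path length and net displacement by the 25-minute duration.
4. Give splitting and merging their own rates, each calculated as 100 × events/(puncta × minutes).

Keep the track intact, assign it no gain or loss, and include it in the summary with the others.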